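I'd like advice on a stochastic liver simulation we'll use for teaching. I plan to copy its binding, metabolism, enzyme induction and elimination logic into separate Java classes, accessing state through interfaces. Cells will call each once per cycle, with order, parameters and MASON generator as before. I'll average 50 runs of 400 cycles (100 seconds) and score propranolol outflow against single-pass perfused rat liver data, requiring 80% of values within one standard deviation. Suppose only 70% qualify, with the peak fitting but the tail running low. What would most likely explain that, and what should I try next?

My first thought is that moving the logic into classes could have altered it, say through a state value that is copied rather than shared. But with the same order, parameters and generator, a faithful copy makes the same random draws and gives the same output. It would take a coding slip to lower the tail, which seems unlikely, and comparing old and new versions with one seed would settle it.

Next I ask what the rat data contain that the simulation doesn't. Catheters and collection tubing delay and broaden outflow, and dividing both curves by dose wouldn't cancel that. However, tubing acts over a few seconds and would also distort the peak, so it is a poor explanation for a deficit lasting tens of seconds. Counting radiolabelled metabolites along with the parent drug would raise the measured tail, but that disappears as a concern if the assay was specific for propranolol.

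That leaves what happens to drug inside the cells. The peak mostly reflects drug that passes through with little uptake, whereas the tail is drug that enters tissue and returns. Propranolol is a lipophilic base that binds extensively and accumulates in acidic organelles, so a model can fit the peak while returning too little later. Induction could worsen this if it adds enzyme during a run, since real induction takes hours.

I would therefore read the 70% as a real shortfall in the model's balance between reversible retention and metabolism, inherited from the original. After the seed check, I'd tally bound, metabolised and exited drug at cycle 400. If little remains in the cells, I'd lower the metabolism probability or increase binding capacity, and try turning induction off. If plenty remains bound, I'd raise the release probability. I'd add a slowly exchanging storage pool only if those changes can't lift the tail without spoiling the peak.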